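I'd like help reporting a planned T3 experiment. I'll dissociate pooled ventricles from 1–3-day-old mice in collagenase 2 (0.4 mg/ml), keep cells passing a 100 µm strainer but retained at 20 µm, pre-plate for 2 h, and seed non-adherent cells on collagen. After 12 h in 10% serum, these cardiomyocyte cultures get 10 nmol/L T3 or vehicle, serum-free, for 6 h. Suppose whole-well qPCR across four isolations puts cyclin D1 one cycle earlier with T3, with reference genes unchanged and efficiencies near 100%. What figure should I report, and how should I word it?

Let's start with the arithmetic. At near 100% efficiency with steady reference genes, one cycle earlier gives us a ΔΔCt of −1, or twice as much cyclin D1 mRNA.

Now suppose our conclusion proved wrong despite clean controls. Working backwards, the step they cannot see is which cells supplied the RNA. Fibroblasts and endothelial cells express cyclin D1, and some could survive our enrichment, especially in small clumps caught on the 20 µm strainer.

How much would that take? If non-myocytes supplied roughly 10–20% of the baseline transcript and myocytes did not respond, we would need a six- to elevenfold induction in that minority within six hours. Even at half the baseline transcript, we would need threefold. Against this, we have size selection, two hours of pre-plating and only 18 hours of culture, the last six without serum, so there is little opportunity for overgrowth. Both arms come from the same isolation, and six hours is too short for cell proportions to shift much. Cardiomyocytes are also well-established T3 targets. Carry-over could modestly change the size of the response, but is unlikely to create it.

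So we report about twofold, with a confidence interval calculated from the four paired ΔΔCt values and then converted to fold change. We can write: "T3 (10 nmol/L, 6 h, serum-free) increased cyclin D1 mRNA approximately twofold relative to vehicle in neonatal mouse cardiomyocyte-enriched cultures (four independent isolations)." We keep the claim to transcript abundance, since we have not measured proliferation.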